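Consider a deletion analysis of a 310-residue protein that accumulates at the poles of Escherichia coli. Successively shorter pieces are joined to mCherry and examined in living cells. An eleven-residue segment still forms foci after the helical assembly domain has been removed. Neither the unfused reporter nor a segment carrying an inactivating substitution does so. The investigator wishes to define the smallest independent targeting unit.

Calling this segment independent could conceal a requirement for dimerization. Nominally monomeric mCherry appears to associate weakly in bacteria and may substitute for the assembly domain. Diffuse controls demonstrate only that the segment is needed.

Test it on three forms of superfolder GFP: a monomer (V206K or V206R) and two dimerizing variants (V206A and N149Y). Hold the linker and tagged end constant. Include each free tag, and verify that the full-length protein localizes with the monomeric one. Using intact fusions at similar concentrations, determine the proportion of fluorescent cells with foci among about 100 cells in each of three cultures.

Localization of the monomeric fusion means that no added dimerizer is required. Localization of only the dimerizing fusions, with diffuse free tags, means that the segment is sufficient when dimerized, which can be checked by leucine zipper rescue. Localization with mCherry alone remains an unexplained tag effect.

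Support for this mechanism is limited and its frequency is unknown, so each fragment needs testing. Function and native oligomeric state require separate experiments.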